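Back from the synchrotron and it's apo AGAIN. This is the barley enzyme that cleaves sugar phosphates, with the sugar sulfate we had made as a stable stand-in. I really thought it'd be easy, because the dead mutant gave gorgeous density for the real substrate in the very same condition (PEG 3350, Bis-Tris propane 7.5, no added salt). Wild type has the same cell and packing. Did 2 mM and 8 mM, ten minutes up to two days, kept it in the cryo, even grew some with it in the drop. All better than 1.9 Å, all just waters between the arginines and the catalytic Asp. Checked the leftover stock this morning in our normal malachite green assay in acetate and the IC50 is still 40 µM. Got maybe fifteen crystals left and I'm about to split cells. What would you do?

I'd soak at lower pH. Acetate implies about 5, whereas at 7.5 the catalytic Asp is probably charged and repelling the sulfate. Your mutant could hide this, since it may lack that Asp, and phosphate, unlike sulfate, can take up a proton.

Before spending crystals, compare IC50s at fixed substrate concentration in acetate at 4 and 5 and Bis-Tris propane at 6.5 and 7.5, activity permitting. A big rise with pH would support this.

Then walk three crystals through pH 6.5 and 5.5 to the most inhibitory pH they tolerate, five minutes per step, with PEG 3350 up a few percent. Soak for 30 minutes in 200 mM acetate with 8 mM ligand, or more if soluble. Check the pH after mixing, and keep that pH, buffer and ligand concentration in the cryo.

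If they crack, seed into ligand-containing drops at pH 5 to 5.5, or soak the mutant instead if it lacks the Asp. If potency holds at 7.5, assay with PEG and cryoprotectant added to look for interference.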